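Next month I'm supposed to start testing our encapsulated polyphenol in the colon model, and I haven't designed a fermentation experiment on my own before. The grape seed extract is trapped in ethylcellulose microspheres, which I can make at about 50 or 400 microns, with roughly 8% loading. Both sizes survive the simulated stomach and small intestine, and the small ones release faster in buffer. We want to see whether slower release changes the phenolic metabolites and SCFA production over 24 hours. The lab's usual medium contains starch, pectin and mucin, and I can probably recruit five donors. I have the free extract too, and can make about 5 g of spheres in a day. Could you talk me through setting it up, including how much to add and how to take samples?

I'd run 50 mL batch cultures at 0.5 mg extract per mL, matching the extract dose across treatments. That means 25 mg of free extract or about 310 mg of spheres per bottle. Measure each size's loading after simulated digestion and adjust, since they may differ.

1. Use six treatments: no addition, free extract, small and large loaded spheres, and small and large empty spheres. Ethylcellulose is essentially unfermented, but the empties reveal surface and residual solvent effects. Match them to the loaded spheres in size and mass, because inert particles can modestly raise SCFA, finer ones more, which could pass for an effect of release rate. This doesn't happen in every system, so check your empties against no addition. Five donors in duplicate makes 60 bottles and needs about 3.1 g of each sphere type, so allow four production days for 5 g of each.

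2. Pilot with one donor, including free extract at 0.25, 0.5 and 1 mg/mL. Choose a dose that gives measurable metabolites without badly suppressing SCFA. Include uninoculated bottles to check release and stability in medium. If the large spheres barely release, try an intermediate size or add a pore former.

3. Keep your usual medium, with about 5 g/L total carbohydrate and enough buffer to hold pH above 6. Reduce it overnight, and leave the weighed spheres in the chamber too, so they lose trapped air.

4. Arrange ethics approval now. Recruit donors with no antibiotics for three months, and ask them to avoid tea, cocoa, wine and berries for two days. Add 5 mL of fresh 10% faecal slurry to 45 mL medium, keeping donors separate, and shake at 37 °C.

5. Withdraw 1.5 mL at 0, 2, 4, 8 and 24 hours, adding 48 if release is slow. Swirl and use a wide-bore tip in the chamber so spheres and liquid leave in proportion. Check pH, spin cold immediately and freeze separate supernatant aliquots at minus 80 °C, acidifying the phenolic one.

6. Measure SCFA, catechins, procyanidins, phenylvalerolactones and phenolic acids. Recover the final spheres and assay what remains, to distinguish slower delivery from a smaller delivered dose.

Compare time courses within each donor, treating five as your sample size. Compare each loaded sphere with its own empty control before comparing the two sizes.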